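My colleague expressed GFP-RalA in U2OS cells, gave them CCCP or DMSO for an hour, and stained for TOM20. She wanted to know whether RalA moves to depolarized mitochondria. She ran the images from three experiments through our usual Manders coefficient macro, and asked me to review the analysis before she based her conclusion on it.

The macro alone cannot rule out recruitment. After CCCP, RalA tends to form puncta beside mitochondria, where they add little to a Manders coefficient. She should draw line profiles under each treatment. If the peaks are offset, she should measure each punctum's distance to the nearest mitochondrion in both groups, and compare these with distances for puncta randomly repositioned in the same region, which controls for crowding. Normalizing to a surrounding ring would make matters worse, since arriving RalA would enter the denominator and could appear as depletion.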